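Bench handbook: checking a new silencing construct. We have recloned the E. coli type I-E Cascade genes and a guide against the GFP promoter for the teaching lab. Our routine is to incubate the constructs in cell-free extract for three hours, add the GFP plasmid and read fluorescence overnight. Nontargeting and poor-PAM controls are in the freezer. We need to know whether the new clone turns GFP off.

1. Check the effector type, because it decides the schedule. Pre-expression can erase repression by type III-A Csm, so those screens start with all plasmids together. This clone encodes Cascade, whose repression benefits from a head start.
2. Keep the three-hour incubation, which lets the complex assemble before the reporter arrives.
3. Run both controls on that schedule. The nontargeting reaction defines full expression, and the poor-PAM reaction reveals any repression at weak sites.
4. Subtract the mix-only blank and divide targeting by nontargeting fluorescence. A ratio well below one and below the poor-PAM ratio indicates a working clone.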